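Smooth nerve endings in a fixed fly brain are easily taken to have been smooth in life. Yet certain clock neurons bear many fine protrusions that vanish on fixation, probably because thin membrane structures are poorly stabilised. The main branches survive, hiding the loss. In general, preservation can alter one feature while sparing another that reassures us.

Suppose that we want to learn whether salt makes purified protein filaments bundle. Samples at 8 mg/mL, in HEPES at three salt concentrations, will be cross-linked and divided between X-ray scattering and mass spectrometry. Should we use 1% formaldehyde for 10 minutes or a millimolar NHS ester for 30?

Again the specimen is seen only after a treatment capable of remodelling it.

| Role | Fly brain | Filaments |
|---|---|---|
| Treatment | Fixation | Cross-linking |
| At risk | Protrusions | Order and dispersion |
| False comfort | Intact branches | Plausible cross-links |
| Reference | Unfixed brain | Untreated solution |

The direction must be learned separately. Protrusions are undercounted, but protein size reads high, so aggregates could be mistaken for bundles.

Choose the ester. The cell recipe of 1% formaldehyde can aggregate purified protein and disrupt filaments within 10 minutes, while the ester BS³, at 1-10 mM, leaves scattering essentially unchanged for up to an hour. Begin with fresh 1 mM BS³ and quench after 30 minutes with 20-50 mM Tris, pH 8. At each salt concentration, reject treatment that raises low-angle intensity or smears oscillations relative to untreated filaments.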